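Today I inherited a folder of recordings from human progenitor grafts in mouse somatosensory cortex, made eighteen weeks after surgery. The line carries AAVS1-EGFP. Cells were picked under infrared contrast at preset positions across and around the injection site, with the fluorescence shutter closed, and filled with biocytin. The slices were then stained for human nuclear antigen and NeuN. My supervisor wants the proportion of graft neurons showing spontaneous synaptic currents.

First I'll match each recording to its filled cell and keep those positive for both human nuclear antigen and NeuN. That sets the denominator, and it matters most because mouse neurons mixed into the sample could make the graft look much better connected than it is.

Does the EGFP need any attention? It would if green fluorescence had decided which cells were patched. Reporters can be silenced during neuronal differentiation, even at AAVS1, and a sample of bright cells may then miss mature neurons. Here the shutter was closed, and identity came from antibodies. A neuron that had lost its EGFP was as eligible as one that had kept it. There is no reporter selection to correct, so the ordinary proportion is the right analysis.

After matching identities, I'll work through the rest as usual.

1. I'll apply the lab's standard limits for access resistance and baseline stability, and list the exclusions, including fills that could not be recovered.

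2. I'll detect events with one threshold over the same length of recording for every cell, since longer traces give more chances to catch a rare current.

3. For each mouse, I'll divide the number of confirmed human neurons with events by the number of confirmed human neurons with acceptable recordings.

4. I'll plot those values by animal and give a summary with a confidence interval, treating the mouse as the independent unit.

5. I'll describe how cells were chosen and identified, and note which lay in the core and which among host cells.

I can present the result as an estimate for the graft's neurons at eighteen weeks, within the normal limits of slice recording. I'll call it synaptic input without naming a source, because spontaneous currents cannot tell me whether the presynaptic cells were mouse or human.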